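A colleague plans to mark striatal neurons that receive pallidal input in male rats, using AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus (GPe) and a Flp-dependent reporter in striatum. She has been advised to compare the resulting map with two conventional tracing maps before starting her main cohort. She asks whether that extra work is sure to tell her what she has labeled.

Without it, she could assume the virus mirrors the huge striatum-to-GPe projection and abandon a useful design. In fact, it labels almost only matrix cells, paralleling GPe boutons. Other labs' results are mixed, so her own check matters.

Yes, comparing compartment densities with anterogradely labeled boutons and retrograde FluoroGold labeling will show which pattern she has. It cannot establish the route, since matrix-selective retrograde uptake would mimic forward spread. She should proceed with the term "putative recipients" if her cells follow the boutons, and choose another technique if they do not.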